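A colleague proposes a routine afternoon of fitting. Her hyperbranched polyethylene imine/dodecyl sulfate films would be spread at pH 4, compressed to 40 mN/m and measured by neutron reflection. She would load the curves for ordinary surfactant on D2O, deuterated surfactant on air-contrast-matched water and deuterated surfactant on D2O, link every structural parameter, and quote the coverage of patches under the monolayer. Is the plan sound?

The curve for deuterated surfactant on D2O deserves attention. In these films it resolves no patches, although the other two together give roughly 40% coverage, so linking everything imposes patches it does not support.

She should compare linked coverage against freeing each curve singly, with zero permitted. If one clearly benefits, she should try other plausible polymer profiles and proton exchange fractions, unlinking it only if those fail. Whether deuteration really changes the film remains open. Without independent confirmation, she should write up a zero as "no structures resolved."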